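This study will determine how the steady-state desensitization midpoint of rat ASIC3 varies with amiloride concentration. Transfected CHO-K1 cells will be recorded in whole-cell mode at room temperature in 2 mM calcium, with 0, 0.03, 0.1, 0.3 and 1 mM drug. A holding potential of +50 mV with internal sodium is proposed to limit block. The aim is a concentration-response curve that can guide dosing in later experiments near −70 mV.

The size of amiloride's shift depends on the recording voltage. At 1 mM, it is roughly 0.4–0.7 pH units in the acidic direction at −70 mV, but about 0.1 at +50 mV with sodium inside. A series collected only at the proposed potential would look almost flat and understate the effect at the voltage of interest.

1. Both voltages will be recorded and analyzed separately. All cells will share one sodium pipette solution. Calcium will stay at 2 mM, because raising it reduces the shift.

2. Cells will first be conditioned for 20 seconds near pH 6.9, with and without 1 mM amiloride. Peaks from a drug-free pH 6 test will be divided by peaks evoked from pH 8. The assay will be accepted if control desensitization is similar across voltages and the drug protects at −70 mV.

3. Longer conditioning will be checked, since amiloride slows the onset of desensitization. If responses keep falling, the interval will be extended for all groups.

4. Conditioning pH will then be varied at each concentration. Normalized peaks will be fitted to 1 / (1 + 10^(h × (midpoint − pH))), where h is the slope coefficient.

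5. The shift, defined as control midpoint minus drug midpoint, will be plotted against concentration. A half-maximal concentration will be reported only if the curve approaches a plateau.

Is recording at −70 mV sure to deliver a potency estimate? No. It gives a clear shift at 1 mM, but this concentration range may not reach saturation. Nor would the estimate be an affinity for a known site. The shift probably involves the pore, although the drug could be binding either there or somewhere coupled to it.

The −70 mV series will therefore be the primary analysis, and later doses will be chosen from that curve alone.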